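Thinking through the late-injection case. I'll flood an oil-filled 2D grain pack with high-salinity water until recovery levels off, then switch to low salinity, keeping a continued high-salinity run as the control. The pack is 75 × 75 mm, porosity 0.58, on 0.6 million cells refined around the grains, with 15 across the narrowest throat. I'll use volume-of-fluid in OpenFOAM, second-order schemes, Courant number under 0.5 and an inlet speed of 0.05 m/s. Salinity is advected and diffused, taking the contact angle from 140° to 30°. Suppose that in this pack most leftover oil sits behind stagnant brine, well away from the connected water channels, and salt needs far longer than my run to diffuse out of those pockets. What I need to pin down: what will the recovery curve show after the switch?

Let's follow the low-salinity water from the inlet. It takes the connected channels, crossing the pack in roughly a second, and flushes their salt to the outlet. The channel walls become water-wet, but oil responds only where the angle changes at its own contact lines. Most of those lie behind stagnant brine, which stays salty. With a diffusivity around 10⁻⁹ m²/s, clearing even a millimetre takes roughly a thousand seconds, so the oil there continues to see about 140°.

Could the mesh distort that path? We have fifteen cells across the narrowest throat, with second-order schemes and a limited time step, so we would roughly expect flux errors of a few percent. They would have to open new flow paths or substantially flush the pockets to change the outcome, which is unlikely.

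We should also ask whether salt could escape by numerical diffusion or spurious interface currents. Advective smearing is greatest in the fast channels and fades in stagnant water, while spurious currents are concentrated near the oil interfaces. Both may blur the edges, but with the oil well away from the channels, we wouldn't expect them to bridge the gap.

So the recovery curve should stay essentially on its plateau after the switch, tracking the continued high-salinity control, with at most a small step from oil bordering the channels. Outlet salinity will fall while the pockets retain their salt, which we can show by plotting salinity at the contact lines. The flat curve means that the low-salinity water never reached most of the oil within the run, and doesn't show that changing its wettability would be ineffective.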